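Dear student,

A total always flatters the component it is named after if others have slipped into it.

Physiologists meet this when they subtract urine from fluid drunk and call the remainder retained water. Poorly absorbed milk drinks send water out in stool, which the sum treats as kept. Even screening out people with known lactose intolerance does not prevent it.

Protein chemists meet it in a thymus extract long known as histone H3. Related histones purify alongside it and can dominate, so the weighed dose exaggerates the H3 delivered. Both calculations leave a contributor unnamed, which brings me to your proposal.

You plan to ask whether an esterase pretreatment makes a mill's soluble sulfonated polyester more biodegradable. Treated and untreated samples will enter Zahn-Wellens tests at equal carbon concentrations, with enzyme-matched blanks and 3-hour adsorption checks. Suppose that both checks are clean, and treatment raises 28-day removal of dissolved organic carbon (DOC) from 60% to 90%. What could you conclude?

You could conclude that removal improved. Your figure is also a remainder, and swells with any unmeasured loss. Carbon attached to sludge would be your stool water, or your extra histones. Pretreatment might merely hasten the release of pieces that eventually stick, and you would recommend a process that moves waste into the solids.

Like the lactose screening, your 3-hour check excludes only part of the problem. Polyester removal can greatly exceed biodegradation after passing it, probably through later sorption, though the evidence is limited. Please measure oxygen uptake and DOC in the same sealed bottles for both treatments, with CO₂ traps and your matched blanks. Use 100–500 mg/L solids, at 2.5–4 mg per mg test carbon, for 28 days. Claim improved biodegradation only if net oxygen uptake, relative to theoretical demand, rises too.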